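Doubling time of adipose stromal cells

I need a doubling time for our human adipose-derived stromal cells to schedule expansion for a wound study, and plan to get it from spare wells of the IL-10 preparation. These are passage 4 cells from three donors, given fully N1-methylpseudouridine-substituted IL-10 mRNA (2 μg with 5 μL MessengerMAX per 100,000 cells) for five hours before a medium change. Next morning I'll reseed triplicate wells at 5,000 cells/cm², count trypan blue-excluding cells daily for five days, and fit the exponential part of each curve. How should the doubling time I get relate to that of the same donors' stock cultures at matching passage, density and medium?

A growth-curve doubling time was devised for unperturbed cultures, and it assumes that the counted cells divide at a steady rate representative of the stock. I need to ask whether cells transfected the previous day still meet that assumption.

My first concern is the transfection itself. Cationic lipid can injure cells, and foreign RNA can trigger interferon and PKR responses that slow division. The dose is fairly generous, but exposure lasts only five hours, and full N1-methylpseudouridine substitution greatly reduces innate sensing, assuming reasonably clean RNA. Any acute toxicity should mostly appear as cell loss, poorer attachment or a longer lag. Reseeding viable cells and fitting only the exponential phase largely removes those effects from the slope. To lengthen, say, a 40-hour doubling time to 50 hours, the growth rate would have to stay 20% lower throughout the fitted days. That seems unlikely in a healthy-looking culture, since the mRNA does not integrate and is degraded and diluted within days.

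I also wonder whether the secreted IL-10 could alter growth. It acts mainly on immune cells, and I have little reason to expect a strong mitogenic or arresting effect on these stromal cells. Its production should also be waning over much of the fitted period. Any effect is probably smaller than the differences between donors.

I therefore expect the doubling time to be about the same as that of each donor's matched stock culture, within ordinary counting variation, perhaps after a slightly longer lag. The spare wells are suitable for scheduling the expansion. I would seed by viable count, exclude the lag and any plateau from the fit, and keep a separate value for each donor, planning around the slowest.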